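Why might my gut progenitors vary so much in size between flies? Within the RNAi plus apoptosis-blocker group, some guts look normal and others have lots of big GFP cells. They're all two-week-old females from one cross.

My best bet is that blocking death preserves abnormal progenitors that keep growing and endoreplicating, with their number depending on how much stress each gut has experienced.

- Gut damage and bacterial load vary even between sisters. Check whether affected guts share a vial or have more pH3-positive cells, and flip uncrowded flies every two days.
- Mating stimulates gut growth, so give all females equal access to males.
- One cross can yield several genotypes or uneven knockdown, so recheck balancers and induction temperature.

Start with DAPI and Pdm1 in one fixed region. Large, Pdm1-positive nuclei suggest differentiating enterocytes that retain GFP. Then score the fraction of big cells in about 15 guts per group, alongside driver-only, RNAi-only and blocker-only controls. Similar scatter in driver-only guts points to husbandry. If your blocker is DIAP1, it may enlarge some stem cells by itself, so attribute only enlargement beyond the blocker-only level to the RNAi.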